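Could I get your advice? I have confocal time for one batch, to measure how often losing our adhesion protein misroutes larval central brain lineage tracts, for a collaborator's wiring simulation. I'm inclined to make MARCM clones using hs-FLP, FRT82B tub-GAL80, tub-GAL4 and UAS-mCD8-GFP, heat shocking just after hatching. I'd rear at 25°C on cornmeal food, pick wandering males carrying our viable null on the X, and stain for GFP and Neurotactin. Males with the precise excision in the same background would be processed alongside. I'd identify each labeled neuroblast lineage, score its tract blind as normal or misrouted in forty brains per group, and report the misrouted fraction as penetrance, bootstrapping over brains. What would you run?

Having your null on the X and your FRT on 3R is fine for this purpose. The males are mutant throughout, so MARCM simply labels lineages, and your collaborator gets penetrance for whole-animal loss. Heat shock after hatching suits larval neuroblast clones, the precise excision controls for background, and bootstrapping over brains handles clones that share an animal.

My concern is whether those males will have any clones. A son gets his only X from his mother, and that chromosome must carry your null. Many FRT82B MARCM stocks carry hs-FLP on the X, often with UAS-mCD8-GFP. If you cross males of such a stock to null females, those transgenes go only to daughters, and every male you dissect will be unlabeled. Reversing the cross gives sons with clones but without the mutation. The excision males have the same problem. I can't tell where your insertions are, but this arrangement is common enough to put the whole batch at risk.

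Neurotactin would still show the secondary tracts, so some information would survive. However, a stray tract that joins a neighboring bundle can be hard to trace when all are stained, which could bias your fraction downward. The clones are worth keeping, with Neurotactin as the map for identifying them.

Write out the sons' full genotype before setting up, and if hs-FLP or the reporter is on the X, substitute second-chromosome insertions. Cross null or excision mothers carrying FRT82B to fathers from that MARCM stock. Then heat shock a small trial brood of each and check about ten male brains for GFP neuroblast clones on an ordinary fluorescence microscope. Once both genotypes show them, book the confocal and run your forty per group as designed.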